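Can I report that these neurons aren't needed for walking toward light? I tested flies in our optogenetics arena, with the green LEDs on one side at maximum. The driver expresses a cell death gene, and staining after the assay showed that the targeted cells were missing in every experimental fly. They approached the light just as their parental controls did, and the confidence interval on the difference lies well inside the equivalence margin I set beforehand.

Yes. A null at maximum brightness is inconclusive when light controls the neurons through an opsin, because a phenotype can appear at low doses and disappear at high ones. That calls for a dimmer series with matched controls. Your cells are physically gone, however, so the LEDs supply only the visual stimulus and have no bearing on the strength of the manipulation.

Report the difference between means, its interval, your margin and the staining. State that flies lacking these neurons approach light normally under your assay conditions.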